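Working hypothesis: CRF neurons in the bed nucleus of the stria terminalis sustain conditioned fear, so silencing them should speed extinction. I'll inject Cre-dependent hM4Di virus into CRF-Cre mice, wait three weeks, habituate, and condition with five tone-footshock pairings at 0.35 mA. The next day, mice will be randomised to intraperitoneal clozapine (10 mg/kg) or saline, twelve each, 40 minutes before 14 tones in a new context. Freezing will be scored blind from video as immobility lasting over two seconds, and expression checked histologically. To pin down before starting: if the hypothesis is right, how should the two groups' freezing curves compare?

Let's draw what silencing alone would give us. Both groups would start with substantial freezing, and the silenced group would decline faster across the 14 tones. If these neurons also support fear expression, that curve might start lower too.

Now we add what the injection does to the rest of the mouse. Clozapine activates hM4Di, but it also blocks histamine H1, adrenergic, muscarinic, serotonin and dopamine receptors. Chemogenetic doses are roughly 0.01 to 0.1 mg/kg. Our 10 mg/kg would be a familiar dose of clozapine N-oxide, but for clozapine itself it is about a hundred times the top of that range and strongly sedating in mice. At 40 minutes, we would be testing well within that effect.

Could we still see reduced fear underneath it? Our score counts any immobility over two seconds, so a sedated mouse registers as freezing, even to a blinded observer. Conditioning at 0.35 mA should give moderate freezing, leaving plenty of room for sedation to push the score up and overwhelm a partial reduction in fear. And because all our mice express hM4Di and only one group receives drug, we cannot separate silencing from clozapine's own effects on movement or learning. Histology won't resolve that.

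So even if the hypothesis is right, we should expect the clozapine curve to sit above saline and stay fairly flat, with immobility already high before the first tone, while saline mice gradually extinguish. Before starting, we should check whether clozapine N-oxide was intended, then use roughly 0.1 mg/kg clozapine or less, or low-dose deschloroclozapine, after confirming normal locomotion. We also need control-virus mice given the same ligand, pre-tone scoring and a drug-free retrieval test the next day. In that design, a faster decline specific to the ligand-treated hM4Di mice would support the hypothesis.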